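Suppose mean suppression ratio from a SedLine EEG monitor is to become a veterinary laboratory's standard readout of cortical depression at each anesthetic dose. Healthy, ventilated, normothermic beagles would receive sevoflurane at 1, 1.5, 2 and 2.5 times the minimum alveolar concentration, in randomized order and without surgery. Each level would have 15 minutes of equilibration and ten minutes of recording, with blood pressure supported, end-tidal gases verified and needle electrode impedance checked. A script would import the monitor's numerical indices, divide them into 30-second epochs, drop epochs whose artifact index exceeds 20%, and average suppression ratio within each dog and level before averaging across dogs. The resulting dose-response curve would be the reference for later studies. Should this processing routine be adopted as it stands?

Let's start with the sevoflurane reaching the brain. Fifteen minutes at a verified end-tidal concentration allows several brain equilibration time constants, and randomization spreads out carryover. Temperature, ventilation and pressure are controlled, so suppression should reflect the drug. With impedance checked and no surgery, the signal should also arrive fairly clean.

Then the monitor has to classify it. At the lower doses it sees mostly continuous activity, but by 2 or 2.5 MAC I'd expect long, nearly flat stretches broken by abrupt bursts, possibly with sevoflurane's epileptiform spikes. A proprietary algorithm built for humans has to decide whether those are brain activity or interference. A sudden large burst can resemble movement, and a very flat trace can resemble a lost signal. So real cortical depression could end up in the artifact index.

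And what else would raise that index at those doses? These dogs should be motionless, with little muscle activity and no cautery. Genuine artifact should be scarce, so the epochs your script drops could well be the ones showing the drug's effect.

Would that move the mean much? Suppose half a dog's epochs are 100% suppressed and half are 40%, giving 70%. Reject the flat ones and you report 40%, but reject the ones with bursts and you report 100%. Averaging within dogs first can't repair that. If a dog loses all twenty epochs, it disappears from that dose altogether, and the curve compares different animals at different levels.

We don't know that the monitor does this in your dogs, but the script sees only numerical indices, so it can't tell a correct rejection from a mistaken one. Simply removing the filter wouldn't settle it either, because the suppression ratio may itself be wrong during flagged periods.

So I wouldn't adopt the routine as it stands. First compare retained and rejected epochs at each dose against raw EEG scored blind for suppression and true artifact, then base exclusions on confirmed contamination, using the raw-trace suppression wherever the monitor misreads it.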